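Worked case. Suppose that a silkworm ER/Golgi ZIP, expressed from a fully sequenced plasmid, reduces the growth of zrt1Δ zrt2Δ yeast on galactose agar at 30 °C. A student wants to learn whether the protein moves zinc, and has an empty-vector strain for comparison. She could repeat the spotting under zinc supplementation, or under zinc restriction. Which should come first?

A cloning error is the obvious fear with a harmful construct, but the sequencing disposes of it. The important feature is the protein's position on an internal membrane. Traffic across such a membrane alters concentrations on both sides, so a cell can be short of a substance overall and still have too much of it in one place.

For this ZIP, the donor side is the secretory lumen and the receiving side is the cytosol. Supplementation gives a clear answer if the lumen's loss is what limits growth, for the strain should then recover. The available precedent, a single insect transporter, points the other way: it slows uptake-deficient yeast, apparently through the cytosol's gain. If the silkworm protein is similar, extra zinc will deepen the defect. The student could not distinguish that from two unrelated stresses, and might abandon an active protein as nonspecifically toxic.

Restriction should therefore come first, and it should act within the cell, which makes TPEN a better choice than EDTA. She should spot both strains on galactose agar with and without 20 µM TPEN, cutting the concentration if the vector strain grows badly. The criterion is a real gain in growth by the transporter strain, beyond any narrowing of the gap. Depriving zinc-poor cells of more zinc should not lighten an expression burden, so she can report such a gain as consistent with zinc transport into the cytosol.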